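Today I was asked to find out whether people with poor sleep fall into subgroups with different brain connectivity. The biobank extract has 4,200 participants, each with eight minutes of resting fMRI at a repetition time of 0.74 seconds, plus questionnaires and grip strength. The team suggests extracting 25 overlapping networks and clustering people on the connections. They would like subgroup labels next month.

Clustering will sort people on whatever varies, including false edges. At 25 modes, distinct signals inside a network share one time course, which probably creates just that sort of variation. Stochastic PROFUMO at 100–150 modes keeps the broad networks and adds their subcomponents, so I expect sparser, far more consistent connectivity. I need that settled before seeking subgroups.

1. I'll fit 25, 100 and 150 modes, with cortex and subcortex equally smoothed to about 5 mm FWHM and no subject-level SVD reduction.
2. I'll correlate personal maps with group maps, suspecting noise below 0.1 and reversion to the prior above 0.99.
3. I'll count modes that are neither empty nor artefactual at both levels. Everything depends on this, because classic PROFUMO can discard all but roughly 40, and going stochastic may not be sufficient.
4. I'll pair maps one to one across fits. Those matching the coarse fit are primary, and the remainder are secondary. Both stay, along with the edges between them.
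5. I'll calculate Tikhonov partial correlations, beginning at 0.01, take z = atanh(r), and correlate upper triangles across participants.
6. To look for merging, I'll weight each person's data by a coarse map, reduce to five components by subject and then group PCA, and run temporal ICA on the concatenated time courses. Most subcomponents should correlate best with a larger-fit mode, though that fit also offers more candidates.
7. I'll repeat this after regressing out the other coarse time courses. A swing back to the coarse fit would suggest that secondary modes carry activity shared between networks.
8. I'll pick the dimensionality by cross-validated prediction of grip strength, which stays out of the clustering. The most consistent fit needn't win.
9. The prior's share in any added consistency is unknown, so I'll rebuild connectivity from time courses regressed without it and check that split halves identify individuals.

Only then will I cluster. I won't assume the benefit extends past 150 modes or to refitting a small subgroup.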